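To find the concentration at which a protein forms droplets, people cut off its solubility tag and image a dilution series. I've been reading that weakly interacting variants can stay clear for around twelve hours, probably because droplets are slow to get started. Photographed early, they seem unable to condense at all.

Something similar happens in leaves engineered to make the bioplastic PHB. Fluorescent reporters peak at three to five days, which invites harvesting then, but polymer can still be undetectable. With a second delivery of the genes and a harvest on day thirteen, it becomes measurable.

I see no shared chemistry, only a shared error: the quick cases set the clock, and the slow ones get called duds. Now for my own job.

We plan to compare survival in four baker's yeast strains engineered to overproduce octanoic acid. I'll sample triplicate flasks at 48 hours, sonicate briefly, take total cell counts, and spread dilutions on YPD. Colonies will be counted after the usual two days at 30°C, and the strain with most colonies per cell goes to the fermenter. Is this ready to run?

That "usual" interval comes from healthy cells, and I'm applying it to possibly injured ones, whose delay would read as death. Day two is my early photograph or premature harvest, and a living cell without a visible colony is my working construct without polymer. I could underestimate survival and send forward the strain that merely wakes first. Unlike the leaves, my plates should need no second treatment.

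In E. coli stressed by making fatty acids, colonies can accumulate for some five days, probably through variable recovery lags. Similar strains differ, and the slower is sometimes much more viable. I don't know that yeast does this, so I'll amend the plan to check. I'll mark colonies on day two, keep the agar from drying, and recount daily to at least day six, continuing until every strain has two days without additions. I'll rank on those totals, and trust two-day comparisons in future only if they capture a similar share for every strain.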